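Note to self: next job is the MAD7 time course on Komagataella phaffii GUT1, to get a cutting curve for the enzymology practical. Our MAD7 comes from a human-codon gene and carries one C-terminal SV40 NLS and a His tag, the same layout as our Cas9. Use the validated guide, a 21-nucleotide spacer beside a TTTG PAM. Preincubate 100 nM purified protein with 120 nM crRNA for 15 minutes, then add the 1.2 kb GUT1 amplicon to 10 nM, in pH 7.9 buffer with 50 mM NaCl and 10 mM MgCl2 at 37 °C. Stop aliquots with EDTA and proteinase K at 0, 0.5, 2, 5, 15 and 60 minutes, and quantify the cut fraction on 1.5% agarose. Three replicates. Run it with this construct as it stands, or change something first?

The construct's design would deserve scrutiny for editing inside K. phaffii, where codon usage and nuclear import can limit activity. Here, purified protein meets naked DNA. Codon choice has already done its job, there is no nucleus to enter, and a small C-terminal NLS and His tag are generally tolerated by Cas12a-family enzymes. The TTTG PAM and 21-nucleotide spacer suit MAD7, and the guide is validated.

Too little enzyme would give an early plateau, because each complex cuts essentially one target, while a great excess could finish the reaction before sampling and encourage nonspecific nicking. At a nominal tenfold excess, even a preparation that was only 20% active would supply twice as much complex as substrate. Collateral activity mainly attacks single-stranded DNA, so it is unlikely to erase duplex products at these concentrations. The slight crRNA excess and 15 minute preincubation should give adequate loading.

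Much less magnesium would slow cleavage, and much more would favour RNA damage and stray cutting. Similarly, very low salt promotes nonspecific binding, whereas high salt weakens target engagement. The chosen 10 mM MgCl2 and 50 mM NaCl, at pH 7.9 and 37 °C, sit within the usual working range.

Cutting could be well advanced by 30 seconds, but sampling from there to 60 minutes covers a 120-fold span, which is ample for a teaching curve. EDTA stops catalysis, and proteinase K releases bound products that might otherwise shift on the gel. At 10 nM, the amplicon is about 8 ng/µL, so an assumed 10 µL aliquot gives a readily measured 80 ng, and 1.5% agarose suits this size range.

The time course should be run in triplicate with the construct as it stands. Confidence in obtaining a usable cutting curve is high.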